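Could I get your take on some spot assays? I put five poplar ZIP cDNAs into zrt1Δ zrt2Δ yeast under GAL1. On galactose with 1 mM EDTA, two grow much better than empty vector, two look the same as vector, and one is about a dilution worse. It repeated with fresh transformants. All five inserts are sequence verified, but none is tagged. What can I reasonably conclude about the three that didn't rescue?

You can conclude that those three did not complement under these conditions, but not that they cannot transport zinc. Your two positives validate the assay, though they say nothing about expression of the others.

- The two that resemble vector may be poorly expressed or retained internally, both common for plant proteins in yeast. They could also transport zinc too weakly to overcome 1 mM EDTA, or prefer another metal.
- The one that grows worse is probably expressed, and overexpression toxicity is the likeliest explanation. However, a ZIP releasing ER/Golgi zinc into the cytosol may slow even this mutant, though one dilution is thin evidence.

I would first spot everything on glucose, on galactose with ample zinc, and on galactose with 0, 0.1, 0.25, 0.5 and 1 mM EDTA. Rescue under milder chelation suggests weak uptake. A defect confined to low zinc makes altered zinc handling more plausible. A galactose-dependent defect that persists with ample zinc could be general toxicity or excess cytosolic zinc. To distinguish them, compare galactose with and without the cell-permeable chelator TPEN (20 µM, less if vector struggles). If the slow strain itself grows better, that is consistent with zinc transport into the cytosol, since chelation should not relieve an expression burden. TPEN also binds other metals, so confirm by adding zinc back. If it doesn't help, try a weaker promoter.

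Next, make GFP fusions of the three plus one rescuer, to check that the tag is tolerated, and examine them by microscopy and western blot. If they stay internal, the negative result tells you little about substrate. If they reach the surface, test iron in fet3Δ fet4Δ and manganese in smf1Δ, and measure short-term zinc uptake directly.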